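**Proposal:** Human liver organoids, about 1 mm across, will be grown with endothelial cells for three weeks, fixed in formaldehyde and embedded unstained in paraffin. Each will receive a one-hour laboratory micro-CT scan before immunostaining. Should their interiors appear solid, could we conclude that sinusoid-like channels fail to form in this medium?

**Review:** This inference treats a filled space as though it would look empty. When a cavity's contents attenuate X-rays much as its walls do, hollow and solid objects look alike. Wax probably masks native liver sinusoids in this way, and I suspect it could mask your channels, leading you to abandon a successful medium.

Since paraffin's performance is inconsistent across laboratories, first test an organoid in a narrow core, with a long exposure, drift correction and phase retrieval. Then section it, including native liver as a positive control.

If the slides show channels that the scans miss, try freeze-drying fixed, unstained spares after acetic acid, buffered saline, ultrapure water, ethanol and snap-freezing. Limited experience in liver suggests clear microanatomy, largely preserved architecture, and usable H&E and immunostaining after later embedding, but shrinkage to about 30% by volume. Organoids need separate validation, so measure their shrinkage and compare them with conventionally processed ones, checking each antibody and making sure that apparent channels aren't drying cracks.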